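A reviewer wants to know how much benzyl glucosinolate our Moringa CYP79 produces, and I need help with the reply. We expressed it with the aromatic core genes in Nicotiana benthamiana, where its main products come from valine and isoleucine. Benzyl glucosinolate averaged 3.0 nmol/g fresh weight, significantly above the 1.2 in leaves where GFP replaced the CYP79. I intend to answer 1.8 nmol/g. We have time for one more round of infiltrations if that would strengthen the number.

The background in these leaves is made by the host, and it can fall to nothing once an active CYP79 is expressed. Your 1.8 is therefore the low end of the estimate. Tell the reviewer that the excess supports phenylalanine use and that the enzyme contributes 1.8–3.0 nmol/g, from the difference up to the full signal. State that this range omits sampling error and supposes no rise in host production.

More replicates would leave that gap open, so spend the last round as follows.

1. Include CYP79D2, which uses valine and isoleucine but not phenylalanine, next to your enzyme and GFP. Give each the same downstream strains at the same doses.

2. Measure every product in each treatment, and present uncorrected means with detection limits.

3. Check whether CYP79D2 gives less benzyl product than GFP. The effect has seldom been examined, so this is your own test of whether subtraction holds. Keep the range if it does give less, because your enzyme may suppress to a different degree.

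4. Duplicate the treatments with the aliphatic core genes, since substrate rankings can depend on the accompanying pathway.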